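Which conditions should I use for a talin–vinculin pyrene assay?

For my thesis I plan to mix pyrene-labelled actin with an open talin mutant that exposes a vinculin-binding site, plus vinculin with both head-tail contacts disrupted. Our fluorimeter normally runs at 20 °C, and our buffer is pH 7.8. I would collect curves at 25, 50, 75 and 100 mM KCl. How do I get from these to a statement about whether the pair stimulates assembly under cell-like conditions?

Add a condition in which temperature, pH and salt are all set together. At 20 °C and pH 7.8, this pair nucleates strongly in 25 mM KCl and stops by 75 mM. Yet it strongly stimulates polymerization in 100 mM KCl at 37 °C and pH 7.0. Your series alone would lead you to the wrong answer.

1. Prepare 5 mM Tris at pH 7.0, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, and run the assay at 37 °C. Adjust the pH at 37 °C, because the pH of Tris drops on warming. Change both temperature and pH, since it is unknown which the recovery needs.

2. Keep 25 mM KCl at 20 °C and pH 7.8 as your activity control.

3. In each condition, compare maximum polymerization rates for actin alone, with talin, with vinculin and with both. Actin by itself is faster in the cell-like condition, so it needs a separate baseline there.

4. If neither condition shows stimulation, check the preparations and their activation first. Your construct design is right, but talin that remains autoinhibited will fail, as will wild-type vinculin. Without an exposed vinculin-binding site, nucleation is much weaker.

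5. Count filaments by TIRF microscopy before calling a warm signal nucleation. Nucleation is confirmed in low salt, but the warm bulk signal could also reflect elongation or fragmentation. Measure barbed-end capping separately, as it persists in 100 mM KCl.

6. Repeat with profilin before claiming relevance to cells. Expect it to reduce the stimulation very strongly without eliminating it.

If your pair stimulates assembly in the warm buffer, do the rest of the thesis work there. If only the control is positive, report that you detected activity only in low salt.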